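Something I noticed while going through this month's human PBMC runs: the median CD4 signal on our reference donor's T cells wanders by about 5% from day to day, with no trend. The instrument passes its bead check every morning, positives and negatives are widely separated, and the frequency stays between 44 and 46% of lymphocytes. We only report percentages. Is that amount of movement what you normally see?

Yes, that's normal, and a 5% day-to-day spread in median fluorescence is good reproducibility for stained cells. With widely separated populations, no trend and a frequency holding at 44 to 46%, it has no bearing on the percentages you report.

The beads check the instrument, while your reference donor also captures everything that happens during preparation. Small differences in antibody pipetting, cell number, residual wash volume, incubation time and temperature all move the median a little, so you should expect the cells to vary somewhat more than the beads. A shift that size is barely visible on a log axis and carries almost no cells across a gate set in the gap. Your frequency range is also about what counting statistics alone would give, since 10,000 lymphocytes at 45% have a 95% interval of roughly one percentage point either way.

I'd keep the protocol and settings as they are, and there is no need to rerun or normalize anything. If you don't already, plot the reference donor's frequency and median on a running chart, use about twenty runs to set limits at two and three standard deviations, and mark antibody lot changes and service visits. About one point in twenty will fall outside the inner limits by chance.

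It would be worth a closer look if you saw a steady drift over several runs, a sudden lasting step of around 20% or more, a narrowing gap between positives and negatives, or a frequency outside your limits. In that case, changed beads would point to the instrument, while steady beads would point to the antibody, the staining or that vial of cells. When you next change antibody lots, stain the reference donor with old and new on the same day so that any step is already explained.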